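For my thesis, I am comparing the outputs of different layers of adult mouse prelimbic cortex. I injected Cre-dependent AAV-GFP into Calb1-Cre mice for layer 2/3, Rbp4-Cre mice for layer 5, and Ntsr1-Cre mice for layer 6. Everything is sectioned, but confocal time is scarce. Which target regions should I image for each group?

Cre lines mostly earned their layer labels in primary cortex, and they can mark other cells in prefrontal cortex. Choosing targets from those labels therefore risks missing the axons.

Your biggest uncertainty is Ntsr1-Cre, for which labs' experiences differ. With GN220, you may see a limited number of layer 5a cells, heavy accumbens innervation and nothing in layer 6. With a line listed as GN209, you may see largely layer 6 cells, a sprinkling in layer 5 and heavy mediodorsal thalamic innervation. Find out which you own, but image both accumbens and thalamus regardless, since the founder explanation is untested.

Expect Calb1-Cre to label mainly layer 2/3 and reach accumbens but not the ventral tegmental area. Rbp4-Cre tends to include some layer 2/3 cells and reach both regions.

These expectations rest on little evidence, so verify them. Assign somata to layers using calbindin, Ctip2 and FoxP2, and count them before trusting any absent projection. Immunostain GFP, screen every 300 micrometers on a widefield microscope, and save the confocal for measuring axon length per volume.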